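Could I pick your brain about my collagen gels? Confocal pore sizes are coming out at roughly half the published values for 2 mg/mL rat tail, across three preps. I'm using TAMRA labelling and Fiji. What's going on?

A consistent factor of two most often comes from how pore size was measured, so check that before changing your gels. I'd work through these in order.

1. Compare definitions. Distance maps give radii, Local Thickness gives diameters, and mean distance to the nearest fibre is smaller than either inscribed measure. Reproduce one paper's method, and confirm your voxel calibration.
2. Check their imaging mode. Confocal reflectance misses steep fibres, so it gives larger pores than fluorescence. Imaging one field both ways shows how much this contributes.
3. Inspect your mask. Maximum projections, noise specks and thickened fibres all shrink pores. Use the 3D stack, denoise lightly and remove tiny isolated objects, imaging at least 20 µm above the glass.
4. Match the polymerisation conditions. Gelling at 37 °C gives a finer mesh than room temperature, as does higher pH. Aim for pH 7.4 and match their temperature, ionic strength and collagen type, since pepsin-treated collagen usually gives larger pores.
5. Test the label. Heavy TAMRA labelling can alter assembly, so keep labelled collagen to about 5 to 10% of the total and compare with an unlabelled gel by reflectance.

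The first three can be checked on existing gels in an afternoon. If the gap survives all five, it may well be your collagen lot, and gelling cooler will open up the mesh.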